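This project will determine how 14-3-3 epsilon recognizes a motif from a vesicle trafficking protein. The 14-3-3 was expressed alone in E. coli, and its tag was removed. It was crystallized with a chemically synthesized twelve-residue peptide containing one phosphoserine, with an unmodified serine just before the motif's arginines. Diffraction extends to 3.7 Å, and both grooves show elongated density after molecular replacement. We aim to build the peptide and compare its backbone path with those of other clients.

We will place the peptide's known phosphoserine in the phosphate pocket and build outward in the usual direction, guided by a high-resolution 14-3-3 complex.

The identity of that residue would be in doubt if the motif were fused to 14-3-3 and phosphorylated by a co-expressed kinase. In such constructs, limited evidence suggests that a linker serine ahead of the arginines can gain a phosphate and bind backwards, which calls for counting residues from the folded domain and testing both directions. Our peptide is a separate molecule whose single phosphate was installed during synthesis. Its earlier serine is unmodified and offers no competing phosphosite, so the standard assignment is appropriate.

We will inspect difference maps before adding the peptide, confirming that the pocket peak joins backbone density and is not an isolated ion. Refinement will use reference-model restraints suited to the resolution. We will check each groove with an omit map and leave out unsupported terminal residues. Finally, we will superpose the structures on their 14-3-3 cores and compare peptide backbones, without interpreting fine side-chain contacts.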